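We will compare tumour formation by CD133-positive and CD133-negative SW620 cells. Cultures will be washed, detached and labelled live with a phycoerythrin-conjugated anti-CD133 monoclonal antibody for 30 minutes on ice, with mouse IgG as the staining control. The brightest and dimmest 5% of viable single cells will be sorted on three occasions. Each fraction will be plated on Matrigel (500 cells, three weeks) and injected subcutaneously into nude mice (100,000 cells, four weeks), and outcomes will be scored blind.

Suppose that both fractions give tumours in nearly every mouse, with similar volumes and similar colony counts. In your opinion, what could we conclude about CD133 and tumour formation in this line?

You could conclude that surface CD133 staining does not enrich for tumour or colony formation in SW620 under these conditions.

Could the dim cells contain just as much CD133, held internally or lacking the epitope? That would matter for a claim that the protein is dispensable, which would require removing it. Your comparison tests its value as a sorting marker, and hidden protein would not alter the finding that cells at opposite extremes of staining grow equally well.

The design supports that reading. Taking the outer 5% gives the marker a good chance to reveal a difference, while three sorts and blind scoring guard against a fluke or biased assessment. A few stray bright cells are also a poor explanation, since they would give far fewer colonies from 500 plated cells. Although 100,000 cells is a generous inoculum, the similar volumes and low-density colony counts agree with the similar take rates. In this line, cells need not stain positive at injection to form tumours at this dose.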